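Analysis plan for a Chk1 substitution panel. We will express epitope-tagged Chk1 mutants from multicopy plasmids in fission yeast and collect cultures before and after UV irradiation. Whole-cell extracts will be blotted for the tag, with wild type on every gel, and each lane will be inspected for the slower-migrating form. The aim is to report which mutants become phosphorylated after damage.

Clear induced shifts will count as positive. Unshifted mutants will remain unresolved even when wild type shifts, because multicopy expression lowers the shifted fraction and a mutation can push it below detection. For each, we will immunoprecipitate Chk1 from 10 mg of extract protein, with and without UV, and blot separately for phospho-S345 and the tag. Any reproducible induced phospho-specific band will score "yes." We will report "no detectable S345 phosphorylation" only if that band is absent, recovery is comparable to wild type, wild type responds, and S345A and empty vector give no phospho-signal.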